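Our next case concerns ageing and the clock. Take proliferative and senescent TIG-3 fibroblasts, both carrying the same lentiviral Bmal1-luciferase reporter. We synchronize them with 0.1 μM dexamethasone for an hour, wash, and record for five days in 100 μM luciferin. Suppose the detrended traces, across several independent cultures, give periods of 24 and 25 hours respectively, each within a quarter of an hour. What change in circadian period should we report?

If this one-hour difference turned out to be wrong despite agreeing across cultures, I would look first at the step between promoter activity and light, since replication cannot expose a bias there. Senescent cells have altered metabolism and protein turnover, so luciferase activity could persist longer in them. However, a longer-lived reporter smooths the rhythm and delays every peak by the same amount. It changes amplitude and phase while leaving the spacing between peaks intact. To mimic your result, the delay would have to grow by an hour every cycle, reaching roughly four hours over the recording. The lag from simple first-order reporter decay cannot exceed a quarter of a cycle, about six hours, so this would take a drastic, progressive change in luciferase stability during those five days. That is unlikely in cells already settled into senescence.

The other place I would look is the fit. The acute response to dexamethasone and the medium change can displace the first peak, and a drifting baseline can nudge later ones. But you have detrended traces spanning about five cycles, and a disturbance of one early peak would need to be several hours in size to produce the whole difference. It would show up as one odd interval, whereas a longer period makes the traces drift steadily apart. You can see which you have in the existing data, and omitting the first day from the fit removes most of that transient.

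I would report that senescence lengthens the period of the Bmal1 reporter rhythm in these TIG-3 cells by about one hour, from 24 to 25 hours, or roughly 4%. If your quarter-hour figures are independent standard errors, the difference has a standard error of about 0.35 hours. If they are outer bounds, it lies between 0.5 and 1.5 hours.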